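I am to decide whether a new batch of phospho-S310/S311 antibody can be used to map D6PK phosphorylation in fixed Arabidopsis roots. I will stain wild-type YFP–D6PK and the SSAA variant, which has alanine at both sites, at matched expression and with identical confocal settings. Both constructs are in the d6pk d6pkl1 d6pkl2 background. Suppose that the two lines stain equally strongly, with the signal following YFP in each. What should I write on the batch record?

My first thought is that controls for this site can mislead. In roots overexpressing YFP–D6PK, a working antibody leaves wild-type plasma membranes blank while staining the aspartate mimic there. If that were my result, I would hold off rejecting the batch and look for internal wild-type staining after 30 minutes in 10 µM brefeldin A, with mock and knockout controls.

But my stained variant would be the alanine one. Alanine cannot carry phosphate and does not imitate it, and a properly selective antibody against these sites does not bind SSAA on blots. The triple mutant background also removes native D6PK and the two relatives that might otherwise supply the epitope. Equal staining therefore cannot be read as phosphorylation at S310/S311, whatever the batch is actually binding. Moving the protein inside the cell with a drug would not change that conclusion.

The ordinary reading of a negative control applies. I will record the batch as not phosphosite-specific under these staining conditions, keep it out of the mapping work and request a replacement.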